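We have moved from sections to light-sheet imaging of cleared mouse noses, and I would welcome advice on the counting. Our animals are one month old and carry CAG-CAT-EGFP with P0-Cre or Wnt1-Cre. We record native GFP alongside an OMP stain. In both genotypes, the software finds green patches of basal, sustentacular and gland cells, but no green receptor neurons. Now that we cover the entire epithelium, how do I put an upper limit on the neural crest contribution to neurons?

Green basal cells beneath uniformly dark neurons are progenitors without their expected progeny, which casts doubt on the reporter. CAG-CAT-EGFP can give this pattern with either driver, whereas P0-Cre with ROSA26-lacZ labels a portion of receptor neurons. Imaging everything solves patchy sampling, but cannot recover cells that give no signal. Postpone the upper limit and proceed as follows.

1. Breed your drivers to ROSA26-lacZ, which changes both locus and promoter. If you need fluorescence, ROSA26-YFP is a candidate to validate.
2. Combine each reporter with an early ubiquitous Cre, and measure the labelled share of OMP-positive cells at one month, after clearing. If it is far short of 100%, dark neurons cannot give you a limit.
3. Confirm recombination using a Cre active at the same stage as your drivers.
4. Detect both reporters with antibodies, using identically cleared Cre-negative noses for thresholds, and tabulate by animal, cell type and reporter.

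Not every laboratory sees the same pattern, and silencing is an unproven explanation, so let this comparison decide for your specimens.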